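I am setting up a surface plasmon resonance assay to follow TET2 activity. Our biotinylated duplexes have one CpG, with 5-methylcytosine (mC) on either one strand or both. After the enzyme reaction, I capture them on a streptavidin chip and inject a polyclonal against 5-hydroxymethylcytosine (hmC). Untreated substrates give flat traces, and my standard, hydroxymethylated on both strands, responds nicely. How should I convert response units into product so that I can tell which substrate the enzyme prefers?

Calibrate each substrate against its own products first. Oxidizing one mC gives hmC/C from your singly methylated duplex, but hmC/mC from the doubly methylated one. An antibody may bind hmC/mC and hmC/hmC readily and hmC/C hardly at all, so its preference could pass for the enzyme's. Flat substrate traces offer no protection, because mC can aid recognition across the CpG without being bound alone.

Buy synthetic hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes in your substrate sequence. Anneal with excess nonbiotinylated strand, load equal amounts, and include a single-stranded hmC surface as a positive control. Inject an antibody dilution series, subtract the C/C response and normalize to DNA loading. Then overlay hmC/mC and hmC/C. Unequal responses without appreciable mC/mC binding mean that one conversion factor cannot serve both substrates. The precedent is a single polyclonal in gel shifts, so establish the size on your chip.

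If hmC/C is nearly invisible, do not count on more antibody. Fully separate the strands, measure each against single-stranded standards, and accept losing the pairing information.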